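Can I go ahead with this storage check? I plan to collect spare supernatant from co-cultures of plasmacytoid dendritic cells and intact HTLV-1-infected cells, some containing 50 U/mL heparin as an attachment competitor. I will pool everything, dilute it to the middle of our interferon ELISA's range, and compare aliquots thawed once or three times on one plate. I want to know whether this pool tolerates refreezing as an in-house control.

Best answer: You have a chain-like competitor meeting particles set in a matrix, a combination in which it may block little and encourage sticking. With intact HTLV-1-infected cells, heparin appears to increase dendritic cell contacts and interferon, probably by bridging, although transmission isn't detectably affected. Some of your source wells may therefore be richer than you expect.

To mislead you, that would have to create a difference between the samples being compared. Because you pool before dividing, every aliquot starts with the same interferon and the same heparin, and only its freezing history differs.

Go ahead. Mix well, aliquot, and express the three-thaw reading as a percentage of the one-thaw reading, judging it against your usual acceptance limit.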